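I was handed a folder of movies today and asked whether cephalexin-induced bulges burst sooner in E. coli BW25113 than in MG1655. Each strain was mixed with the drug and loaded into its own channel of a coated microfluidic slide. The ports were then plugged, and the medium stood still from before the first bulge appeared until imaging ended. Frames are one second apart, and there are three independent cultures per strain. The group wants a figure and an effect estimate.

The microfluidic slide makes me pause over whether these lifetimes mean what they seem to. Under perfusion, even a slow stream can pull a bulge off its cell. The bulge then stops growing and survives, inflating the apparent time to rupture. That situation calls for a matched flow-only control and for treating detachment as a separate outcome.

Here, though, the ports were plugged and the liquid was still before any bulge formed. There was no stream to detach anything, and both strains shared the same platform. I can compare them in the ordinary way with the movies I have.

I'll start each clock when the fitted radius passes 0.2 μm and stop it at rupture, using the first bulge to burst if a cell has several. Any that outlast the recording will be censored. The figure will show a survival curve for each strain, and I'll give the difference in median lifetime with a bootstrap interval, checking that the cultures agree. If there is a difference, I'll report it as one between the strains.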